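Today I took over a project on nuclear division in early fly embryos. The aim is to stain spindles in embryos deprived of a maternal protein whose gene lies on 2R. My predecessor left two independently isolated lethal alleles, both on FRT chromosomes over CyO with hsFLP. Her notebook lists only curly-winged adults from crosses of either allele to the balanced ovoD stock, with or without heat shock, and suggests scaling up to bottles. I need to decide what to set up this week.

Bottles would only give me more curly flies. A third of the adults should have been straight-winged. Their absence without heating rules out heat damage, and failure with independent alleles points to the ovoD chromosome. The common 2R stock behaves this way with grainyhead, probably through an insertion in that gene. I have not mapped my own problem, but I need another homolog either way.

I will cross each allele to a matching FRT ubi-GFP line and hold the larvae at 37°C for one to two hours, two days running. Mutant/GFP virgins will go to wild-type males. Before fixing for tubulin staining, I will pick the embryos that lack GFP, since only homozygous mutant germlines leave it out. Eggs from unheated mothers should essentially all glow.

Usable embryos will be rare. After a pilot, I will divide my target by both the negative fraction and the correctly staged fraction to get my screening total. If I later add a ftz-lacZ balancer, I must confirm that half stain at blastoderm, because maternal loss can hide that reporter, as with grainyhead.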